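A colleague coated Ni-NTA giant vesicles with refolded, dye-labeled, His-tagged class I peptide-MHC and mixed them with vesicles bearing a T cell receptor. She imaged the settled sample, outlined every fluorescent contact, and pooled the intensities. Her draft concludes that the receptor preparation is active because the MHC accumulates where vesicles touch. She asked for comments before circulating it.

An inactive receptor could produce these images too. Unlike many similarly anchored proteins, this kind of MHC can itself join vesicles and collect between them. She should first image it without receptor at identical loading, dividing contact intensity by the sum of both free-membrane intensities after background subtraction. Values above 1, with a lipid dye near 1, reveal self-binding. She should establish that baseline across at least three preparations, then repeat the mixture with distinguishable populations. Only contacts confirmed to join an MHC vesicle to a receptor vesicle bear on her conclusion.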